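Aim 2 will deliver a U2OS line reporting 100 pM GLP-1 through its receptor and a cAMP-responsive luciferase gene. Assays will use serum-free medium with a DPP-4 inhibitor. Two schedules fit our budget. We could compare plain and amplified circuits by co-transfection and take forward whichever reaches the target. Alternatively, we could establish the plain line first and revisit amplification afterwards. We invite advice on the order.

Review: Rapid cleavage of GLP-1, the standard objection, is addressed by the medium and inhibitor.

My concern is choosing an architecture in cells with highly variable plasmid loads. Such variability can skew background and responsiveness, so that a fault of the test gets blamed on the circuit. It probably explains why angiotensin II sensors in HEK-293T cells can look over a hundredfold less sensitive when transient. Whether your receptor and host behave likewise is unknown, but if so, the first schedule could wrongly eliminate the plain circuit, even with optimised DNA doses.

I recommend the second. Integrate at least the receptor using a selectable transposon, select for about ten days, and measure the uncloned pool's EC50 beside co-transfected cells, matching reporter, medium and timing. A lower value in the pool across independent runs would confirm the suspicion. Commit funds to amplification only if stable cells lack a graded response, clear of vehicle, around 100 pM.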